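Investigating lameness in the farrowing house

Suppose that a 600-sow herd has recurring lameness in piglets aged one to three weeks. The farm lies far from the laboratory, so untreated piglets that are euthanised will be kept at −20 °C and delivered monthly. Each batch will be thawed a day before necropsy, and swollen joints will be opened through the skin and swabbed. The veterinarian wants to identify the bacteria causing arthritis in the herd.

A joint culture shows whatever viable bacteria reach the swab and grow, whether or not they caused disease. When the skin of a thawed piglet is only flamed, about two thirds of swabs yield mixed flora. Treating it with alcohol beforehand makes such cultures about half as frequent, probably by removing surface organisms that outlast the flame.

Wet the skin over the joint with 70% alcohol, and then flame it for 2–4 seconds. Incise with a sterile blade and swab the synovial membrane. Nearly a third of the cultures will still be mixed.

Interpretation therefore needs the lesions as well as the plate. Over half of the normal-looking joints in such piglets yield bacteria, which may reflect contamination or early infection. Streptococcus dysgalactiae subsp. equisimilis is several times commoner in arthritic joints, whereas Staphylococcus hyicus, although a true cause of arthritis, is found almost as often in unremarkable ones. Prepare every joint with alcohol followed by flame, and base the herd diagnosis on pure, moderate or profuse growth from joints with lesions.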